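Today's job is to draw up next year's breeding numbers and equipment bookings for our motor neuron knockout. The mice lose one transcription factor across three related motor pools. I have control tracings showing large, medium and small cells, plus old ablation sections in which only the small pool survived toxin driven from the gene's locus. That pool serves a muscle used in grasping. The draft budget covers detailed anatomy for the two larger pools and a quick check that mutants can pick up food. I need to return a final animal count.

The count depends on the subtlest effect we need to detect, and that may be in the pool the draft skips. Surviving ablation does not establish that these neurons lack the factor. A trickle of expression might leave them alive in the toxin cross and still help determine their size in a normal mouse.

First, and ahead of any large breeding order, I will book retrograde labeling from the muscles in controls, followed by fluorescent in situ hybridization. I want each neuron's mean intensity with background subtracted, and knockout cord as a specificity check. If a sensitive run finds nothing in the small pool, the lean budget can stand.

Second, I will order the pools by expression and set our tracings against that order. If the small pool expresses the gene and size tracks expression, I predict that all three pools shrink. Being smallest already does not protect it. I expect the pools to stay recognizable, and I have no grounds to promise changes in every property.

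Third, the anatomy needs recorded positions and matched spinal levels. I will check whether the regions richest in transcript change most. Unexpectedly tiny cells get their markers and location checked before anyone calls them tracer errors.

Fourth, I will replace the food check with filmed reaching, scored for success per attempt and consistency of movement. A clumsy mouse still picks up food eventually.

Fifth, I need sections for cell counts, since loss of neurons would mean something different from shrinkage.

My expectation comes from one factor in the retina, so it offers a direction to test and no effect size. I will submit a provisional count, fund a pilot, and calculate final numbers from its differences and variation between animals. If we want to attribute poor grasping to gene loss in this pool, I must also budget for deletion restricted by projection.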